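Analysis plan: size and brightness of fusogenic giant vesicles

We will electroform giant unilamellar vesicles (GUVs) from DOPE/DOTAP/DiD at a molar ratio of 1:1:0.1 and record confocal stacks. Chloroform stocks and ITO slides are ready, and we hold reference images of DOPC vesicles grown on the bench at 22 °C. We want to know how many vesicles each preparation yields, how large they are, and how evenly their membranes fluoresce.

Swelling will take place at 3 ± 1 °C, verified at the chamber. Although the lipids are fluid on the bench, DiD makes up about 5 mol% of this film, enough to promote connections between bilayers from around room temperature upward. Connected layers probably cannot separate into vesicles. Without cooling, essentially no usable GUVs are expected, even with plasma treatment and a stronger field.

Each preparation will follow these steps.

1. We will clean the ITO slides in nitrogen plasma, spread about 15 µL of lipid at roughly 1 mg/mL in chloroform, and apply vacuum for 15 minutes.
2. The chamber will be assembled with a 1 mm spacer, filled with 150 mM sucrose, and kept cold throughout three hours of swelling.
3. The AC amplitude will be raised stepwise from our DOPC value over successive cold runs. Both diameter and yield will guide the choice, since cold swelling in stronger, faster fields may reduce size.
4. Observation glass will receive 1 mg/mL avidin for 10 minutes, followed by a rinse, to limit adhesion.
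5. Vesicles will settle in osmotically matched glucose for 30 minutes at 20 °C before imaging at room temperature.

Only sedimented GUVs will enter the counts, diameters and intensity profiles. Fluid domains about twice as bright as their surroundings and an absence of visible fluctuations will not be grounds for exclusion. If nothing settles, we will check the actual swelling temperature before changing the coating.

Cooling is an empirical remedy whose structural explanation is inferred, and 3 °C is a working value. If we change the composition, we will therefore run cold and room-temperature chambers with otherwise identical settings. Thermal history will be standardized because the nonlamellar structures appear metastable. An isotropic phosphorus-31 NMR peak near 0 ppm would warn of such structures, although cryo-electron microscopy can reveal connections that the spectrum misses.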